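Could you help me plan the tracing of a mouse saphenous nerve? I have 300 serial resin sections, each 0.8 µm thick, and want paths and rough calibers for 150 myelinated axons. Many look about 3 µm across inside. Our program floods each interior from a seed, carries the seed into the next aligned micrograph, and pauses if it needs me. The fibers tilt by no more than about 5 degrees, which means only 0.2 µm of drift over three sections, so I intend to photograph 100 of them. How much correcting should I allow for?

Plan to photograph and trace all 300 sections. With axons this small, using 100 will probably leave you more corrections in total.

Your drift calculation assumes straight, regular tubes. Real axons wander and change shape, and alignment is imperfect. When an interior spans few pixels, any of these can put the seed outside it. Widening the spacing therefore raises failures per step faster than it removes steps.

1. Measure inner areas on one section and calculate d = 2√(area/π). If many diameters are below 4 µm, as you expect, keep the 0.8 µm spacing. Going to 1.6 µm saves photography at the price of extra corrections.

2. Aim for about ten pixels across an axon, or 0.3 µm per pixel for a 3 µm interior. Keep the images in grayscale, since binarizing can open gaps in the myelin that let fills escape.

3. Before dropping any sections, trace a short stretch using all of them, then every second, then every third. Use the same axons throughout, including the smallest in their true proportion.

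4. Compare total pauses over that same length. Budget the job as axons × images × pauses per axon per image, using the rate measured at your chosen spacing. Without a pilot, multiply your expected 0.8 µm total by about 1.35 for every second section or 1.45 for every third.

5. Propagate each axon through the series, drawing a circle by hand wherever the interior is too small to fill.

6. Look for errors that caused no pause, including jumps in paths, abrupt area changes, and traces following pale gaps between sheaths. Express area changes as percentages of each axon's mean, and expect small axons to fluctuate more.

The multipliers have a narrow basis, count interruptions rather than hours, and say nothing about spacings outside 0.8–2.4 µm. Let your own pilot settle the budget.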